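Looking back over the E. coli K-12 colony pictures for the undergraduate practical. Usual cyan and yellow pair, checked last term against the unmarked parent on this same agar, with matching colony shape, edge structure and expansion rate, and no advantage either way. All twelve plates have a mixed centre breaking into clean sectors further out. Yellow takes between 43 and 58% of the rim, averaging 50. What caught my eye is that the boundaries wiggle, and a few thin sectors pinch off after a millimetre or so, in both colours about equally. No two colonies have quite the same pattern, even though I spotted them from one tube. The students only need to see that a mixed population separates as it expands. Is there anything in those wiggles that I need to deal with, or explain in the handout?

Nothing needs fixing, as those wiggles are just what this experiment should produce. Only a thin band of cells at the colony edge contributes to expansion, so chance differences in which cells divide and get pushed forward make the boundaries wander. When two boundaries meet, the sector between them is cut off from the frontier. Both colours losing sectors equally, and a rim averaging 50% yellow, fit your earlier finding that neither has an advantage.

Students will notice, so I would give it a few sentences in the handout: "The two strains grow equally well and differ only in colour. As the colony expands, the few cells that happen to be at its edge found the next generation, producing sectors of one colour. Chance also makes the boundaries wander, and some sectors are lost when their boundaries meet. This is genetic drift, and it is why every colony has a different pattern, even from the same starting mixture."

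If there is time, have the students estimate the yellow share of their own rim and pool the results, so they see individual colonies varying around a class average near half. Your twelve pictures would make a good example set, as well as a backup for anyone whose plate fails.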